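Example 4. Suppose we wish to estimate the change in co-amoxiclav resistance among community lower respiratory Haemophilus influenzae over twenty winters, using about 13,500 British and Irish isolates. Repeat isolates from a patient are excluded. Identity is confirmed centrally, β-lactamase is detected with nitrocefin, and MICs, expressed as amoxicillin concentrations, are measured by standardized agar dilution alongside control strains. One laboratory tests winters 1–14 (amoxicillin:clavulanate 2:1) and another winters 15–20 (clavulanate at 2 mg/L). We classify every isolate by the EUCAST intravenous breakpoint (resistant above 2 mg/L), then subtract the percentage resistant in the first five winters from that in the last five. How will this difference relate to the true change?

The format change matters only if it moves isolates across your breakpoint, so consider the deciding plate, with 2 mg/L amoxicillin. It contains 1 mg/L clavulanate in the early winters and 2 mg/L in the late ones. To bias the result, that doubling would have to stop an appreciable number of isolates from growing.

In H. influenzae this is unlikely. Its TEM-1 and ROB-1 enzymes are readily inhibited and its outer membrane is permeable, so 1 mg/L is generally enough. Co-amoxiclav resistance mainly reflects altered PBP3, on which clavulanate has little effect at either concentration. The formats diverge more at very low and high MICs, where classification is unaffected.

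The laboratory change could also matter, because PBP3 variants cluster near the breakpoint. However, standardized agar dilution with control strains makes a large unnoticed offset unlikely. It would show as a step at winter 15 in the control MICs and in the main β-lactamase-negative population, both of which you already have.

Your difference should therefore approximate the true change in resistance at the intravenous breakpoint, with no correction needed for clavulanate format.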